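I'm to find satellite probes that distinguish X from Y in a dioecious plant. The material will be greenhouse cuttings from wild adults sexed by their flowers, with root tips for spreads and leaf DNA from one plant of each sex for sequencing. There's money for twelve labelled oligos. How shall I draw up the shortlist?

Mistaken sexing needn't trouble me, since every source plant has flowered.

But my counts will add all the chromosomes together, and my question concerns one pair. A large background swamps a small part, varies between individuals, and leaves me blind to arrangement. Here the background is autosomal satellite. Sorting by male/female ratio could therefore bury a good Y band near 1, alongside families that merely occupy different places on X and Y. It could also promote one male's oversized autosomal array, and demanding a large absolute excess wouldn't remove that.

I can't tell yet how much of this applies to my plant, so six oligos will go to highly and moderately abundant tandem families, whatever their ratios. Up to six will go to families scoring at least 2 or below 0.75, or lacking female reads, commonest first. Rare ones with strong male bias stay eligible, even under 0.02% of the genome, as possible Y-only markers. I'll decide among them by comparing band positions in several plants of each sex, including the two sequenced.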